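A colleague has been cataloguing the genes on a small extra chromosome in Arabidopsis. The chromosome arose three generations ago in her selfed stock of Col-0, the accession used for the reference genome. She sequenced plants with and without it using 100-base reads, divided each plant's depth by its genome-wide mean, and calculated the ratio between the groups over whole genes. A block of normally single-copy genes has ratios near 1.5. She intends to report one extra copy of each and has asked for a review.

Her analysis is appropriate, and she can go ahead.

Whole-gene ratios become misleading when extra copies are old enough for their introns to have diverged while their exons stayed conserved. Short reads from those introns fail to align, which lowers the gene's average depth and can make a complete duplicate resemble an intronless retrocopy. Settling the structure then takes further evidence, such as long reads examined with both genomic and splice-aware aligners.

This chromosome, however, arose three generations ago from the reference accession itself. Its introns have had almost no time to change, so their reads will align as readily as those from the ordinary chromosomes. Extra copies will raise coverage along the entire duplicated sequence.

The usual calculation therefore holds. For a single-copy diploid locus with a normalized carrier-to-noncarrier ratio R, the number of extra copies is about 2R − 2, so a ratio of 1.5 gives one. With the routine check that noncarrier depth is adequate, she should report the block as present in one extra copy. No further sequencing is needed.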